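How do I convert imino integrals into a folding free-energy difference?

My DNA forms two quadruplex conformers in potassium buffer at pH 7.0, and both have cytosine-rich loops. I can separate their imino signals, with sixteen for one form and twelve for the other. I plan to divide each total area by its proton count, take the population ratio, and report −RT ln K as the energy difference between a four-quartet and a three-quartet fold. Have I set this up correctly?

First establish that the second form really has three quartets. When loop cytosines pair over an outer quartet, exchange between their protonated and neutral states can broaden away its four iminos around pH 7. Your population ratio could be fine while the comparison is actually between two four-quartet folds. Lowering the temperature is an unreliable test, because the loop exchange may never become slow.

1. Compare rapid and gradual cooling at about pH 5.8 and 7.2, beginning with 20 mM potassium phosphate plus 30 mM KCl. Pick a preparation rich in the doubtful form.
2. Run the decisive experiment on that folded preparation by acquiring 25 °C spectra near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Annealing between points would alter the populations, so leave it out.
3. Track both forms through resolved aromatic peaks. Steady ratios with iminos that fade and recover point to local exchange. New peak sets point to refolding, which prevents using the acidic count at neutrality.
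4. Find the greatest imino intensity, probably below pH 6. Give alkaline spectra less weight, because exchange with water also removes signals.
5. For each form, evaluate quartets = A/(4a), where A is its total Hoogsteen imino area and a is its average resolved one-proton area. Tallying peaks misses coincident protons.
6. Compare cytosine H5–H6 TOCSY cross-peaks with the number expected for each form. A deficit suggests exchange or overlap. Follow guanine H8 shifts to find the affected quartet.
7. Confirm every quartet by cyclic H1–H8 NOEs, adding site-specific nitrogen-15 labels where assignments are ambiguous.

The mechanism is an inference with little evidence on its generality, so let the titration decide.

Then take K from the aromatic areas per proton, but only if different cooling histories converge to the same ratio under identical final conditions. Quadruplexes can be kinetically trapped, and a trapped ratio gives no equilibrium free energy.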